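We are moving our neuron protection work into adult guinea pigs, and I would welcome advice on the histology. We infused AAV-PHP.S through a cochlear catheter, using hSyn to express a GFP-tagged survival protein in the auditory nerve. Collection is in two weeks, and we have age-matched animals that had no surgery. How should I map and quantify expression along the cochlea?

Design the map to include inner hair cells. In gerbils, this promoter and capsid can label most of them after neonatal delivery, and a substantial share after adult delivery. That knowledge is sparse, so test it directly in your species.

After fixation and decalcification, which may take longer in guinea pigs, make vibratome sections about 220 µm thick at right angles to the modiolus. Retain one per turn holding both the hair cell row and its ganglion. Conventional thin sections along the modiolus show just a handful of hair cells and could falsely reassure you.

Label GFP, calretinin and parvalbumin, validating the antibodies on spare tissue, then clear and take 30 µm confocal stacks. Count neurons by volume and hair cells per 100 µm, accepting hair cells as positive when they exceed average non-neural background by two standard deviations.

Catheter delivery can destroy well over half the inner hair cells. For both cell types, therefore, divide total and positive densities by the unoperated density, as well as giving the percentage of survivors labelled.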